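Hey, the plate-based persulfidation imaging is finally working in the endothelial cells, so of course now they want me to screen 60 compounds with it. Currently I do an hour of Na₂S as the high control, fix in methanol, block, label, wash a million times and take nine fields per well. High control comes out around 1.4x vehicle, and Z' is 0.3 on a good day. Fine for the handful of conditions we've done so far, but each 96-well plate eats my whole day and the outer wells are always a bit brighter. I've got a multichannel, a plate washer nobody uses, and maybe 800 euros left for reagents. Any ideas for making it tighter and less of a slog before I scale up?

I'd move the washes onto the plate washer and tackle the edge effect first. With a 1.4-fold window, reaching a Z' of 0.5 means cutting your standard deviations by about 30%, which is plausible.

1. Let freshly seeded plates sit at room temperature for 30 minutes before incubating, fill the outer wells with PBS, and use the inner 60.
2. Set the washer to dispense slowly against the wall and aspirate well above the cells. Try three washes per step, checking cell loss on a spare plate.
3. Make Na₂S immediately before use and seal during treatment. Keep it away from vehicle wells, since H₂S travels. Compare 15, 30 and 60 minutes, as the peak may come earlier.
4. Try a polysulfide high control, such as 50 to 200 µM Na₂S₄ for 30 minutes. Unlike sulfide, it modifies reduced thiols directly and may widen your window. Sulfide responses vary between labs, so run both and switch only if Z' improves without cell loss.
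5. Measure background-subtracted intensity per cell, using a nuclear stain to flag toxicity. Reanalyze existing images with four fields, and switch if Z' holds.
6. Validate on one plate of high and vehicle controls, including DTT-treated and no-probe wells. High background in those points to titrating the probe down.

Then screen 30 compounds per plate with at least six wells of each control, running both plates together on three days with shuffled positions. If Z' stays near 0.3, those triplicates still let you rank compounds for dose-response retesting.

Spend the money on one lot of probe and plates, plus a little Na₂S₄, and check hits without probe for autofluorescence.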